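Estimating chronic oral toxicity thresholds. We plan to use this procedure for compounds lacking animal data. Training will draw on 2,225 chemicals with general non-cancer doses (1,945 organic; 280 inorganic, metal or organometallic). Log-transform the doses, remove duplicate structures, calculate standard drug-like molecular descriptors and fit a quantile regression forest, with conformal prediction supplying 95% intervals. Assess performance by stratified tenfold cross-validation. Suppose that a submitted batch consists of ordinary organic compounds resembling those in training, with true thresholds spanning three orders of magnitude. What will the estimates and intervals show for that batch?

My first question is whether the 280 inorganic and metal-containing entries could spoil predictions for this batch. Drug-like descriptors represent them poorly, so their own estimates would be suspect. But they make up only about 13% of training, and trees can largely separate them using features such as carbon count. They could shift the pooled conformal correction, although the effect on coverage is limited. Even if every one of them were covered, 95% overall coverage would imply about 94% for the organics, and if they were covered badly, the organic intervals would become somewhat conservative. Since the batch consists of familiar organics, I don't see this changing the answer.

Next I consider how much resolution the model can have. Animal thresholds are noisy, structure explains only part of their variation, and a forest pools neighbouring compounds, drawing predictions towards the middle. I would roughly expect errors of 0.6 to 0.8 log units, or four- to sixfold. Errors would have to approach the batch's own standard deviation for the ranking to become nearly useless. For values spread across three log units, that is about 0.9, so I expect a real but moderate relationship, which the cross-validation results for organics will quantify.

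I expect the estimates to track the true thresholds and broadly separate more potent from less potent compounds, over a compressed range of perhaps one and a half to two orders of magnitude. The most toxic will tend to be predicted somewhat too high and the least toxic too low. Provided calibration uses held-out data, about 95% of the intervals should contain the true values, with misses concentrated at the extremes. Each will probably span roughly two and a half to three orders of magnitude, so many will overlap. The procedure should work as intended for screening this batch, though it won't reliably order compounds only a few-fold apart.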